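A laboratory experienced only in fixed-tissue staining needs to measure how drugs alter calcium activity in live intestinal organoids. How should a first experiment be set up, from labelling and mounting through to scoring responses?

Start with a calcium dye, one drug and ATP as a positive control. Borrow an inverted confocal with a 37°C chamber, and spend the first session just getting a reliable ATP response.

- Release small organoids from Matrigel with cold recovery solution, since the gel hinders loading. Precoat tips with BSA to prevent losses.
- Load with 5 µM Cal-520 AM and 0.04% Pluronic F-127 for 60 minutes at 37°C, then wash.
- Settle them onto thinly Matrigel-coated glass-bottom dishes for 30 minutes in HEPES-buffered HBSS containing calcium and magnesium.
- Image one plane at 20x with 488 nm excitation every one to two seconds, using far less light than for fixed samples.
- Record five minutes of baseline and ten of drug or matched vehicle, then add 100 µM ATP. Pipette warm solutions gently to avoid movement, and finish with 5 µM ionomycin to confirm loading.

In Fiji, correct drift, subtract background and outline the epithelium, excluding the autofluorescent lumen. Express changes relative to baseline fluorescence, counting sustained rises above three baseline standard deviations as events. Compare frequency, amplitude and ATP response with vehicle, using about ten organoids per condition in each of three independent cultures.

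If loading stays patchy, or treatments last many hours, move to a lentiviral GCaMP line.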